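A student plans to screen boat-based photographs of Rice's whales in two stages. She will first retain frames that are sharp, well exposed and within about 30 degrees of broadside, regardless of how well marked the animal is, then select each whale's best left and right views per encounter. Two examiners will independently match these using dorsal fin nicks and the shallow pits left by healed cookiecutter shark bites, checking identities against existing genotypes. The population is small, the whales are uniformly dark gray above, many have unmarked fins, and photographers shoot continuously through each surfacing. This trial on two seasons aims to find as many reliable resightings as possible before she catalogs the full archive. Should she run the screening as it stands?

The screening must preserve the evidence needed to recognize each whale, since the goal is to maximize reliable resightings.

The first stage judges photographic quality independently of distinctiveness. This prevents poor images from being accepted merely because an animal is well marked, and sharp, near-broadside views allow the positions of marks to be compared. False matches are addressed by two independent examiners and by genotypes where available. Neither safeguard, however, can recover a match whose evidence was discarded beforehand.

The second stage assumes that the best photograph of a side contains nearly everything the other frames show. That holds for fin outlines and pigment patterns, which remain visible in almost any good image of the relevant area. It should hold here for whales with nicked fins.

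Many of these whales have unmarked fins, however, and their uniform color leaves shallow pits as the main identifiers. A pit is visible chiefly through shading and reflection, which depend on the angles between the light, the wet skin and the camera. It can be clear in one frame and vanish in the next as the back arches. Different stretches of flank also emerge at different moments. A sharp, evenly lit, perfectly broadside frame may therefore show few pits, and even the frame showing the most may omit those photographed in another encounter.

Keeping one view per side thus risks losing resightings among precisely the animals that have no other marks. The size of the loss is unmeasured, and the trial would not readily expose it, because those whales would simply look unmarked or new. The angle limit could have a similar effect when an oblique frame is the only one that reveals a cluster of pits.

Continuous shooting means that complementary views probably already exist, and the small population keeps the extra comparisons manageable. Adjacent frames from one surfacing can also be assigned confidently to the same animal.

She should therefore revise the screening before running it. The best left and right views should serve as index images, while the examiners match from a small set of sharp frames per side that together show all visible marks, including oblique frames that reveal additional pits.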